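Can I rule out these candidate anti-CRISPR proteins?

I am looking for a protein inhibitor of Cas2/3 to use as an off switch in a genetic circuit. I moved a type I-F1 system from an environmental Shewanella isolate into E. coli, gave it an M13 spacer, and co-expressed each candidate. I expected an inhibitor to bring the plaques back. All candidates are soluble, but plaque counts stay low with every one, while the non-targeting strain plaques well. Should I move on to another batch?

Retest the candidates by plasmid transformation, with a Cascade-only strain as the baseline, before discarding any. Type I-F1 Cascade can hold back M13 without Cas2/3, so even a perfect nuclease inhibitor might restore no plaques. A non-targeting spacer hides this possibility because it eliminates binding as well. The evidence comes from one system expressed in E. coli, so check whether yours behaves the same way.

1. Titre M13 on cells with the targeting crRNA alone, with Cas2/3, with Cascade, and with both. If protection vanishes without Cas2/3, your screen was valid. If Cascade protects as well as the complete system, the screen could not detect Cas2/3 inhibition, and lowering Cas2/3 expression will not rescue it.

2. Put the full-length, perfectly matched protospacer and its PAM on a multicopy plasmid. Prepare complete-system and Cascade-only cells, each with and without each candidate.

3. Transform them with the target plasmid and, separately, a non-target plasmid. Spread serial dilutions on plates containing inducer and selection for every plasmid. Divide non-target colonies per microgram by target colonies per microgram, using at least three independent experiments.

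4. Check that the uninhibited complete system exceeds Cascade alone by clearly more than the replicate scatter. Cascade partly interferes with plasmids too, so full inhibition of Cas2/3 should lower the ratio only to the Cascade-only level. Demanding a ratio of one would make you miss the inhibitor you want. A candidate that also lowers the Cascade-only ratio may be acting on Cascade.

5. Confirm hits with purified proteins. Incubate 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for an hour at 37 °C, with and without the candidate. Uninhibited reactions should nick the target without ATP, degrade it with 2 mM ATP and a regenerating system, and spare non-target DNA. Try cobalt, manganese and nickel, since magnesium may support only the ATPase.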